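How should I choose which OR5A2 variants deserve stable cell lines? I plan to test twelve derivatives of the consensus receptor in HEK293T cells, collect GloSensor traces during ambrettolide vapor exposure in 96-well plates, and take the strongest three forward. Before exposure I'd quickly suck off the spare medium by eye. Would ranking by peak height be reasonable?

First make sure every well, blanks included, holds a measured 50 µL during exposure, and skip the aspiration by eye. Shallower medium gives a weaker vapor response, with about two thirds of the peak gone at 20 µL. An excellent variant could miss your shortlist simply because you drained its wells harder, and draining them all equally would still waste signal. Once volumes match, peak height is a reasonable score. Subtract each variant's unstimulated signal at every time point, average the replicate peaks, and make your lines from the top three.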